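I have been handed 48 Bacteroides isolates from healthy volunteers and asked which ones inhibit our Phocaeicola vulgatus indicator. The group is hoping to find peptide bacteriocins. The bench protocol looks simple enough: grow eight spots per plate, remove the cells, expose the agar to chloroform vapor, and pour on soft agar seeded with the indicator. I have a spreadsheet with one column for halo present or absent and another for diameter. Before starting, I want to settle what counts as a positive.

Clearing shows where an inhibitor ended up, which may be far from where it was made. A peptide that barely enters agar can sit on the surface, and molten top agar can apparently wash it into streaks and isolated patches. With that spreadsheet, I could discard a producer for looking messy and credit its idle neighbor.

So I will outline the spots before removing cells, mark where and which way I pour, and avoid swirling. I need three columns: clearing over the footprint, streaks joined to it, and detached patches anywhere on the plate. Irregular shapes get no diameter. Any isolate crossed by a streak or patch stays unresolved.

What matters most is retesting each candidate on its own plate, alongside a plate with no producer. If I cannot trace a patch, all eight isolates get retested. A positive must inhibit again, though its shape may change.

The evidence for this washing effect is thin, so I will pour replicates from the opposite side and see whether the streaks turn too.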